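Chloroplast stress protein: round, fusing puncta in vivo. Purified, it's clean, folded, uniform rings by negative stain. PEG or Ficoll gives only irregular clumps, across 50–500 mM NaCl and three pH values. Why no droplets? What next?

My best bet is the rings themselves. Assembly can tie up the flexible regions that drive condensation, so crowders just clump intact rings, whereas chaperones may supply free subunits in vivo. In order, I'd try these.

1. Disassemble first. Titrate urea, following size by light scattering and folding by circular dichroism. Use the lowest concentration that dissociates the rings, since urea also weakens condensation. Some helicity may go, but abandon this route if the core unfolds first.

2. Premix with urea and keep it in the assay. If you need 3 M, mix 64 µM protein in 4 M urea 1:1 with 2 M urea, 200 mM NaCl and 20% PEG 8000, both in 20 mM HEPES pH 7.6. Image at 15 minutes, alongside buffer-only, urea-only and no-urea controls, and check fusion or FRAP.

3. Try an assembly-defective mutant without urea. Droplets there point to disassembly rather than denaturation. If neither route works, condensation may need the rings plus a partner or trigger.

4. Supply partners. Without crowder, add 1 to 5 µM labelled protein to stressed and unstressed stromal extract, with extract-only and protein-only controls, and fractionate whatever works. Try thylakoids or galactolipid liposomes too, since ring formers such as VIPP1 act on membranes, and RNA or an unfolded client if its domains suggest either.

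5. Apply the relevant stress, such as 35 to 42 °C for heat, and compare DTT with peroxide, and 1 with 5 mM magnesium around pH 7 to 8.

6. Remove any transit peptide and tag, and try 1 to 3% PEG with less protein, imaging immediately.

Also dilute the clumps and stain them: recovering intact rings suggests reversible clustering rather than denaturation.

If nothing works, find partners by proximity labelling under stress. Droplets in urea only show a capacity to condense, so either way confirm the puncta at native expression with a monomeric fluorophore.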